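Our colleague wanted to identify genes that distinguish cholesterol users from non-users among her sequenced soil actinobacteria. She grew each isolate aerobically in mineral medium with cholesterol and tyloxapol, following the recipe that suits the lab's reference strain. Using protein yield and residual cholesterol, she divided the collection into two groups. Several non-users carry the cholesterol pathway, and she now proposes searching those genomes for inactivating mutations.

Review: The gene comparison depends on labels that may be wrong. An isolate that fails with tyloxapol can still grow with methyl-β-cyclodextrin, and the reference strain's preference predicts nothing about its neighbors. Nor could solubility or growth on another steroid settle the choice. She should retest every supposed non-user both without carrier and with a tolerated level of cyclodextrin, using matched steroid-free and uninoculated controls. Any isolate that reproducibly grows and removes cholesterol under one condition belongs among the users. Until then, she risks seeking mutations to explain an effect of her medium.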